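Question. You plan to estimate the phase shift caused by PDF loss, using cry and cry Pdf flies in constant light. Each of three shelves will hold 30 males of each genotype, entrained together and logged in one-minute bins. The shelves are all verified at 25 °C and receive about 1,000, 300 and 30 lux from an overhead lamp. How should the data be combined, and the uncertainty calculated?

Model answer. Heating by the lamp can be dismissed, because shelf temperatures match.

These apparent replicates nevertheless differ in an input that the subjects perceive. Pooling blocks assumes that they share one effect. If the input reverses that effect, real differences cancel and their disagreement is mislabelled as noise, even in a balanced design.

Brightness does this here, though the mechanism is unknown. Controls should peak at similar times on all shelves, whereas cry Pdf flies should be hours late on the dimmest and hours early on the brightest. A pooled shift would misrepresent both.

The shelves must therefore be analysed as separate intensity treatments. Take each fly's cosine peak on day two, before mutant rhythms decay. On each shelf, subtract the control circular mean from the mutant one, and wrap it as ((difference + 12) mod 24) − 12. Bootstrap flies within groups for intervals, and to test for change across intensities. Repeat the series, and report three differences, claiming an overall direction only if their signs match.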